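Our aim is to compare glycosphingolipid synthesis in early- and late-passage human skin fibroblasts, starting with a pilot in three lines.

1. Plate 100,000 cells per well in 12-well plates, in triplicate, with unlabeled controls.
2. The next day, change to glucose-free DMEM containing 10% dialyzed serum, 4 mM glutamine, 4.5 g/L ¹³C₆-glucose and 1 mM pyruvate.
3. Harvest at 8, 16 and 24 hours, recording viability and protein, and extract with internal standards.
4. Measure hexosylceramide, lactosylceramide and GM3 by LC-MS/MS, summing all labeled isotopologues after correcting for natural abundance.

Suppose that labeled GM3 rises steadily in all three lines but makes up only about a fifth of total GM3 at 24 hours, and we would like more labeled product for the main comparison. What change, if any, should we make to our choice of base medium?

A fifth of GM3 labeled after a day could mean that the precursors are poorly labeled, or simply that most of the GM3 was made before the medium changed. A different base medium would mainly help in the first case, so I am looking for unlabeled carbon that could compete with the tracer.

Glucose-free DMEM and dialyzed serum remove the main sources of unlabeled sugar. Pyruvate and glutamine remain, but fibroblasts given 25 mM glucose should make very little hexose from either. They can dilute the acetyl pool, just as the serine in DMEM dilutes label entering the sphingoid base. That would concern me if the readout required a labeled ceramide backbone. Here all labeled isotopologues are summed, so a molecule counts as soon as its glucose, galactose or sialic acid carries label. Removing pyruvate or serine would mostly shift already counted molecules to heavier masses, and withdrawing serine could reduce sphingolipid synthesis itself.

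I also doubt that the tracer is running out. At an ordinary well volume, 4.5 g/L is far more than 100,000 fibroblasts should consume in a day, and the steady rise in all three lines argues against exhaustion or failing cultures. Glycogen and recycled sugars may dilute the label early on, but they come from the cells. Serum can supply some unlabeled GM3 even after dialysis, but it would do so in any base medium.

That leaves a large existing pool being replaced slowly, which is what I would expect of a membrane ganglioside downstream of glucosylceramide and lactosylceramide. With simple exponential replacement, 20% at 24 hours implies about three days to reach half labeling, through growth and turnover together. It would give roughly 35% at 48 hours, although that is only an extrapolation. Being well short of a plateau is also useful, because differences in synthesis between early and late passages become harder to see as both approach full labeling.

I am fairly confident that the base medium is right, and I would keep it unchanged. To obtain more labeled GM3 for the main comparison, I would extend the same time course to 48 hours.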